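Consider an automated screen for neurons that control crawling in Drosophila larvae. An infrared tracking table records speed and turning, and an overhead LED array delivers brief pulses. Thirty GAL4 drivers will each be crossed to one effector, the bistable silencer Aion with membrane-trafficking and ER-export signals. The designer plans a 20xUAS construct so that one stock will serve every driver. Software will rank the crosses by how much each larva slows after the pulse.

Using each animal as its own control works only if it starts out normal. At 20xUAS, Aion with these signals can impair behavior before activation. Larvae that already crawl slowly have less speed to lose, so important neurons may rank low despite a significant response.

Start instead with 5xUAS. For every cross, compare retinal-fed, unlit larvae with driver-only and effector-only controls before ranking anything. Where they differ, shield the table from monitors and room light, close the channel with 595 nm light, and record again. A persistent deficit calls for lower expression.

For crosses that pass, track crawling before opening, after roughly 5 seconds of 460 nm light at 8 mW/cm², and after closing. Benchmark against GtACR1 or Kir2.1 with the same driver, and retain the lowest expression that inhibits adequately and reversibly from a normal baseline.

The 5xUAS recommendation rests on a single neuron type, and weak drivers may need more. Confirm that retinal and light are sufficient before adding UAS copies at the same landing site, then recheck unlit crawling.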